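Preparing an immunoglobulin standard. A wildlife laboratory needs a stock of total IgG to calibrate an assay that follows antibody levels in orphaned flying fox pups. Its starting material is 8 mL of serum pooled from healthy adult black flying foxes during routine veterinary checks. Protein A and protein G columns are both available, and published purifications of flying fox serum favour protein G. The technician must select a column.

Use protein G, as published. Serum protocols can mislead when they are applied to a recombinant antibody, which has one subclass and may bind differently from the mixture. Recombinant black flying fox IgG1, for example, also purifies on protein A. Here, however, the material is pooled serum and the goal is total IgG, so the published preference applies directly. Dilute and clarify the serum, load it below the column's capacity, and wash at neutral pH. Elute at about pH 2.7, neutralise promptly and exchange the IgG into PBS.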